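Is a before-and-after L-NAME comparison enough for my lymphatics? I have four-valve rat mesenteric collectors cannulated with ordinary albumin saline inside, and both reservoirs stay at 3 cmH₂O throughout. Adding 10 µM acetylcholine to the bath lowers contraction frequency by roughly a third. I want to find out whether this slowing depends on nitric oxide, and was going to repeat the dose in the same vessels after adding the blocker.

Your reservoirs are level, so the stimulus is acetylcholine, with no imposed flow. Four-valve segments are troublesome when a small gradient must generate enough shear to inhibit pumping. People then shorten them or add luminal arginine, which can defeat L-NAME. Acetylcholine stimulates the endothelium directly and works in long segments, so keep your preparation as it is.

Wash out the agonist, let frequency recover, and apply 100 µM L-NAME for 20–30 minutes. Take a new baseline and repeat the dose. Loss of the slowing supports nitric oxide dependence, provided that it remains repeatable in untreated vessels.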